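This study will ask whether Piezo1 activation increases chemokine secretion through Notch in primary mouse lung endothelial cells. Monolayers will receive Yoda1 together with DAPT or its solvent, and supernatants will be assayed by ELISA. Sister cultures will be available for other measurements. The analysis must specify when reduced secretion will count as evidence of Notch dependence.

A response measured under DAPT can reflect a weaker stimulus as well as blocked Notch. In static human cardiac microvascular endothelial cultures, DAPT given with 0.5 µM Yoda1 cuts the calcium response by around 30%. That estimate has limited support, and the effect is not established in mouse cells, so we will test for it before interpreting the ELISA.

**Calcium measurement.** Sister cultures will be loaded with 2 µM fura-2-AM for one hour and washed for 30 minutes. We will record a 60-second baseline, then add Yoda1. Each inhibitor and its vehicle will be tested at the doses and timing used for secretion, including wells without Yoda1. We will compare areas under the baseline-subtracted 340/380 ratio.

**Second blocker.** Both assays will include the ADAM10 inhibitor GI254023X at 5 µM. It suppresses Notch1 cleavage in the human cells without detectably altering calcium, and it must do likewise in ours to serve as corroboration.

**Verification of blockade.** We will measure cleaved Notch1 at 30 minutes and Hes1, Hey1 and Dll4 transcripts at two hours, times that work in the human cells with 0.2 µM Yoda1. Values will be normalised to the shared vehicle control, because both drugs lower basal cleaved Notch1 and near-background denominators give unreliable fold changes.

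**Specificity.** Both proteases have other substrates, so we will attempt Notch1 knockdown, with its own calcium check, before naming that receptor.

**Decision rule.** No percentage calcium loss will be subtracted from the secretion result, since the two need not scale together. If DAPT spares calcium, we will regard weakened stimulation as unlikely. If calcium falls, we will credit the pathway only if a blocker that spares calcium also reduces secretion. A reduction confined to DAPT will then be reported as inconclusive, with the smaller calcium signal as one possible explanation.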